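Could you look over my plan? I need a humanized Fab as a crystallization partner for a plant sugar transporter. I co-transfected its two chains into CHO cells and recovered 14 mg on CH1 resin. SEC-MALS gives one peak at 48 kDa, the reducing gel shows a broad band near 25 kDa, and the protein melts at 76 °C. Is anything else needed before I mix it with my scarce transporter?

Most people would polish by size exclusion and proceed, but that would retain any Fd (VH-CH1) homodimer. Some humanized heavy chains escape the chaperone BiP and are secreted as disulfide-linked pairs, even with light chain present. These match Fab in CH1 binding, size, gel pattern and stability, so your results cannot show which predominates.

First calculate the Fd–light, Fd–Fd and light–light masses, subtracting 2 Da per disulfide and allowing for modifications. Look for each by non-reduced intact LC-MS. If Fd–Fd appears, re-express with more light-chain plasmid, then recheck mass and binding.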